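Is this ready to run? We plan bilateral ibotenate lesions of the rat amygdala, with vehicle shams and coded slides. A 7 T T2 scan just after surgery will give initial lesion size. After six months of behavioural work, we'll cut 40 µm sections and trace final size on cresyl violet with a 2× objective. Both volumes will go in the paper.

Best answer: Observer bias is what reviewers usually raise, and your coded slides cover that.

However, both measurements treat a visible change in tissue as the boundary of cell death. Injury also brings fluid and non-neuronal cells, which can move the apparent edge in either direction. Your first volume could be inflated and your second too small, suggesting a recovery that never happened.

With thalamic NMDA lesions, the one-hour bright region can distinguish success from failure, and is nearly absent with vehicle, but averages five times the final damage. Low-power cresyl violet can capture about half the NeuN volume, and less after long survival. Labs disagree, and your compound and target differ, so this needs testing.

Pilot a few lesioned and sham rats, scanning at one and three hours and staining adjacent sections both ways. If brightness predicts success, keep the scan as a screen. Report lesion size from NeuN, outlining the neuron-free zone on every fourth section and multiplying summed area by 0.16 mm.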